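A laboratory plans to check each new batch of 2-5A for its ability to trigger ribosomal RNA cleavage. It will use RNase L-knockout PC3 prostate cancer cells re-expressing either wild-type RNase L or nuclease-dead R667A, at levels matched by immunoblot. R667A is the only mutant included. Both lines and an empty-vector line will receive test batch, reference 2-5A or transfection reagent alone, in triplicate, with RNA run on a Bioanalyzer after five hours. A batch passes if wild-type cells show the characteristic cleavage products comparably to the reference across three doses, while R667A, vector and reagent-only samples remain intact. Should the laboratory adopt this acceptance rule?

The main way a bad batch could pass is by damaging RNA through some route other than RNase L activation. Contaminating nuclease, general toxicity or rough sample handling would also affect the vector and R667A cells, and would tend to produce a smear instead of the characteristic discrete products. Cleavage caused by transfection itself would appear in the reagent-only samples. The rule requires all of those to remain intact, so these explanations are covered.

Having R667A as the only mutant could matter if the aim were to dissect how the enzyme binds 2-5A or dimerizes. Here it only needs to show that cleavage depends on RNase L's catalytic activity, and a nuclease-dead protein at matched abundance does that. The knockout background leaves no endogenous enzyme to muddy the comparison. A binding-defective mutant would add another line to maintain with little prospect of changing a batch decision.

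Double-stranded RNA contamination could in principle activate cellular OAS and generate 2-5A inside the cells, particularly if a batch were made enzymatically using poly(I:C). But to pass an inactive batch, enough would have to survive preparation to mimic the reference across all three doses. Nothing described points to that, and this is a test of cleavage activity, with no claim to establish chemical purity.

A weak batch could also look adequate at a single saturating dose, which is why comparing three doses with the reference is useful. Running that reference alongside also accounts for daily differences in transfection and cell responsiveness, while triplicates expose an isolated failed well. Five hours is a reasonable interval for transfected 2-5A to produce rRNA cleavage, and the Bioanalyzer resolves the products well. Because 2-5A activates RNase L directly, the cells need no interferon priming to respond.

The readout measures the very activity the laboratory needs from each batch, and the controls tie that activity to functional RNase L. The laboratory should adopt the acceptance rule as written.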